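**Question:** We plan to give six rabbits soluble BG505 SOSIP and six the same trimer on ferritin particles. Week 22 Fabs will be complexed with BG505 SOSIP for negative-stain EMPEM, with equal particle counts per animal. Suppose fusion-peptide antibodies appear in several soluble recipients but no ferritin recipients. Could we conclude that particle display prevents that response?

**Best answer:** Uneven sampling is the usual objection, but your equal particle counts cover that. My concern is that you would be inferring absence from a mixture examined with just one probe. Plentiful binders can probably obscure scarce ones in such a test, and six samples can share the same blind spot.

Here, dominant antibodies to BG505 could hide a minor fusion-peptide response. You would then blame the particles for failing to elicit something they did elicit.

The immunogen-matched trimer can miss antibodies that a related trimer reveals, particularly at conserved gp41 sites, although the evidence is limited. Split every rabbit's Fabs between BG505 and a stable, native-like trimer from the same clade that binds the sera in ELISA. Incubate each separately overnight, using 15 µg trimer with 0.5–1 mg Fab, and purify by size exclusion. Compare the groups on each probe and on the combined epitope lists. If the difference vanishes, it may reflect only dominance or detectability. If it persists, check it by competition binding and write "not detected with these probes".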